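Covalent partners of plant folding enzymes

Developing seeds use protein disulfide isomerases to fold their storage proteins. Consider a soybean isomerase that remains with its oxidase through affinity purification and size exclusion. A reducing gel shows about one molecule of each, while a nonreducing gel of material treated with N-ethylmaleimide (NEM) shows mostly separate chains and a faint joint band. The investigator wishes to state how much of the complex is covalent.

Replace the isomerase's resolving cysteine with alanine, one active site at a time, and process each complex beside the wild type. This cysteine can evade NEM, probably through burial, and sever the link during unfolding, making a largely covalent complex look mostly unlinked however long it is blocked.

At equal loading, calculate linkage as 1 − (nonreduced oxidase monomer ÷ reduced oxidase monomer). A large rise implicates that cysteine, provided the mutant complex migrates like the original. Present the wild-type figure as a minimum, alongside the molar ratio and the mutant figure, which may overstate natural linkage.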